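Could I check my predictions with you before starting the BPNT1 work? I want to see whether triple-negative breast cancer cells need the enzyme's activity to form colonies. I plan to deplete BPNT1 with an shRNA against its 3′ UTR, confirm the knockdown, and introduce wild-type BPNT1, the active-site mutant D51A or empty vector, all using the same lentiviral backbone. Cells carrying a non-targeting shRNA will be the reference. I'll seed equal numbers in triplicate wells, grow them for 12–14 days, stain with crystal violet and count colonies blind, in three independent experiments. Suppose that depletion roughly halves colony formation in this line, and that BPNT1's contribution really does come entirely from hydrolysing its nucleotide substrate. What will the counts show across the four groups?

D51A removes a metal-binding aspartate needed for catalysis, and a substitution like that could also alter how much protein accumulates. Would that move your counts? If BPNT1 contributes only through hydrolysis, as you're supposing, inactive protein won't rescue whether it is scarce or abundant, so the prediction holds either way. Your shRNA targets the 3′ UTR, so both coding-sequence constructs should escape it, and the wild type can restore activity.

Taking the non-targeting cells as 100%, I'd expect roughly 50% for knockdown plus empty vector, close to 100% for knockdown plus wild type, and roughly 50% for knockdown plus D51A. Only the active enzyme should bring the colonies back.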